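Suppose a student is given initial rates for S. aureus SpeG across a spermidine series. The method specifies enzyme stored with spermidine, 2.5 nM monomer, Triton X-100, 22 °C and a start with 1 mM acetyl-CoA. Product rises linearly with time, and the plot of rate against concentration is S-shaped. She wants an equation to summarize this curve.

Such curves arise when rate responds cooperatively to substrate under the assay conditions.

**When can SpeG's curve shape mislead?** It misleads when treated as fixed. Combining polyamine pre-incubation, detergent, cooling, less enzyme and more acetyl-CoA raises apparent efficiency over a thousandfold and makes spermine curves hyperbolic, though the responsible change is unknown.

**Does her assay need changing?** No. She already has that combination, and spermidine remains cooperative under it, although less so.

**What should she fit?** She should fit the usual Hill equation, compare it with Michaelis–Menten, and report her conditions and mixing order.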